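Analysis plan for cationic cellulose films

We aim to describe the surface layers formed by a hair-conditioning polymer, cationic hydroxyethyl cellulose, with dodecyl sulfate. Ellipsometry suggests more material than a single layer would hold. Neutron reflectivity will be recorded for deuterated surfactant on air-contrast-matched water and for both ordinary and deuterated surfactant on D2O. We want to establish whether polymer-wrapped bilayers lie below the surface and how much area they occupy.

Equal coverage across contrasts will be treated as a hypothesis. In related films, patches covering over a third of the surface in two contrasts can go undetected with deuterated surfactant on D2O, so a single coverage could misdescribe every sample. Whether cellulose films behave this way is unknown.

Before beamtime, simulations for each contrast will span zero to above the expected coverage. The zero model will lack both the bilayer and its underlying cellulose, while retaining cellulose bound to the monolayer.

Chains, headgroups and bound cellulose will have global parameters, with chains and headgroups in equal molar amounts. The bilayer and underlying cellulose will have global thicknesses but contrast-specific volume fractions that may reach zero. We will adopt this model only if it clearly outperforms a fully global one.

Total fitted surfactant will be checked against air-contrast-matched data at Q = 0.01–0.03 Å⁻¹. An excess above about 4.2 μmol/m², a full monolayer, will support extended structures for that composition alone.

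Zeros will be reported as no extended structures resolved. Each composition will also undergo replicate measurements and ellipsometry.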